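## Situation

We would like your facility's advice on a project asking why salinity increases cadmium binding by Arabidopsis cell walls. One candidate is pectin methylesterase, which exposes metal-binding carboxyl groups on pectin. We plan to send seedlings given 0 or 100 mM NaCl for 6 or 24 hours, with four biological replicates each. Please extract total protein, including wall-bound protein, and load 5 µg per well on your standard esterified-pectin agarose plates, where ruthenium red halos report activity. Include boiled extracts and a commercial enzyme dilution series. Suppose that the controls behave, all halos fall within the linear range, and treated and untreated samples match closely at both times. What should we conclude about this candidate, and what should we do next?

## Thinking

Matching halos would tempt me to cross pectin methylesterase off the list, so I should work out what they measure. The plate compares extracts under one fixed set of conditions. It reflects activity in the plant when a treatment changes the amount of active enzyme, or alters it in some way that survives extraction.

Saturation cannot explain the match, because the halos are in the linear range. Boiled extracts address nonenzymatic staining, and the extraction includes the wall-bound pool. A brief pulse between sampling times is possible, but nothing here particularly suggests one.

Does the treatment survive extraction, though? The treatment is salt, and the wall is bathed in it directly. A small amount of experimental evidence suggests that plant pectin methylesterases can be stimulated by cations at around this concentration, partly because screening frees the enzyme from the negatively charged pectin it has already made. Thus 100 mM NaCl could speed up existing enzyme without changing its abundance at all. Extracting wall protein typically exposes both groups to high salt, and both then diffuse into the same plate buffer. The difference that mattered would be gone, and every control would still behave perfectly.

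So I would conclude only that extractable activity per microgram of protein is unchanged under standard conditions. I am confident of that limit, while direct stimulation by salt remains a plausible hypothesis.

The cheap test is to run the same extracts, desalted, on plates cast with zero to 100 mM NaCl. Since salt may also alter diffusion and ruthenium red binding, I would confirm any increase by methanol release. If this explanation is right, activity will follow the salt in the assay, whichever seedlings supplied the enzyme. Whether it happens in the plant should be recorded in the pectin itself, so I would also measure methylesterification in walls from treated and untreated seedlings, alongside cadmium binding.

My advice is to keep the candidate and make those measurements, demoting it only if the walls bind more cadmium without losing methyl esters.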